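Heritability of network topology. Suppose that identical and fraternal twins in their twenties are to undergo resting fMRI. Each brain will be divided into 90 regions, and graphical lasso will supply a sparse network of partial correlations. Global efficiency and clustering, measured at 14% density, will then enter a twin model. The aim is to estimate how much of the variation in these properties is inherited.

A twin model partitions whatever variation a metric contains, including any associated with head motion. In young adults with 90-region graphical lasso networks, global metrics correlate with motion prominently at about 5–25% density, even after correction with 24 motion terms. If identical twins move more alike than fraternal twins, that resemblance could be counted as inherited topology.

The decisive step is to remove the global signal before estimating the network. Partial correlation might seem to handle this automatically once the signal is included as a node, but including it leaves the motion correlations as they were. Regressing it out beforehand weakens them.

1. From each series, regress linear and quadratic drift, white matter and cerebrospinal fluid signals, and the Friston 24 terms. These comprise six realignment parameters, their values one volume earlier, and the squares of all twelve.
2. Filter to 0.01–0.1 Hz and save a copy.
3. Average the regional series to obtain the global signal. Regress each region on this average and retain the residuals. An average over brain voxels also serves.
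4. Fit graphical lasso to both the saved copy and the residuals, tuning each twin's penalty to reach densities of 2–50% in 2% steps.
5. At the working density, correlate each metric with mean framewise displacement, resampling whole families to obtain confidence intervals.
6. If the plain fit gives correlations close to zero with narrow intervals, motion gives no reason to regress. Otherwise, adopt regression where it reduces them.
7. For any remainder, try mean displacement and mean brain-wide connectivity as covariates in the twin model. Such adjustment helps full-correlation graphs, although its value for graphical lasso has yet to be shown.

Regression might also discard real neural variation, so the adjusted heritability is not automatically the correct one. Tabulate both estimates beside their remaining motion correlations, note any change in hubs, and let step 6 determine the primary estimate.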